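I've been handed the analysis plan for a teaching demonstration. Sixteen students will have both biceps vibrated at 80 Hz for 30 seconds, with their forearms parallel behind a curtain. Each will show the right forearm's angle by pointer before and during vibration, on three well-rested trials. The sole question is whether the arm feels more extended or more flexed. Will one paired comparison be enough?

Here a judgement about one limb is made while its aligned twin is also being driven. The twin can have a say, probably because some of the position estimate comes from how far the two signals disagree. With parallel forearms, I should expect about 2–3° less illusion than from vibrating the right alone, a shortfall that would mostly go if the left were turned outward.

Could that change our answer? We're asking only for the direction. Losing a fifth of a 12° illusion leaves 9–10°, still plainly extension, and we aren't offering the size as a one-arm value.

I need no extra postures or conditions. I'll measure angles above horizontal, subtract each vibrated judgement from its baseline, average the three trials per student, and test those sixteen differences against zero. A positive mean indicates extension.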